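Wells of soft agar, fully supplied with serum, can stay nearly empty when seeded with cancer cells that ordinarily form colonies. A few previous days in reduced serum are enough to do this to one line, by an unknown mechanism. More generally, an ability shown after one upbringing may be missing after another.

Exercise.

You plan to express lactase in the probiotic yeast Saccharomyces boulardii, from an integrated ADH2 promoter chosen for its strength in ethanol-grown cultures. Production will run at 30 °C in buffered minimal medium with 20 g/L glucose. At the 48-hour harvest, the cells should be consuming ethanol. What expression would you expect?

Solution. The benchmark shares its final carbon source with production but not its past, which can leave its mark on both the cells and their medium. Ethanol corresponds to the agar, and glucose exhaustion to the low-serum days. Suspect a yield well below the benchmark, which could be mistaken for a faulty lactase gene.

In ordinary S. cerevisiae, ADH2 delivers about thirtyfold less after this shift than on ethanol alone. SSA1 and HXT7 do rise, reaching maxima near 48 and 24 hours. These figures may differ in S. boulardii. Because the glucose phase must stay, compare GFP fusions of all three in the production medium, from early growth to harvest, and try SSA1 first with lactase if its late peak holds.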